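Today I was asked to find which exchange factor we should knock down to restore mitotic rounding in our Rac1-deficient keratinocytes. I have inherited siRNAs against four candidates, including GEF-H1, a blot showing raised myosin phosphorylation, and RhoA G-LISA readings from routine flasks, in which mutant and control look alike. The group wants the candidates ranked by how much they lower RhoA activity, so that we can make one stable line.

Before ranking anything, I need a condition in which there is an excess to correct. These cells fail at division, and losing Rac1 can elevate RhoA in G2 alone. Routine flasks contain mostly other phases, so I could end up selecting whichever factor maintains baseline activity.

I will first assay both genotypes three ways: with vehicle, after two 2 mM thymidine blocks, and after 16–20 hours in roughly 9 µM RO-3306 to hold them in G2. I cannot assume that keratinocytes follow the one model behind this idea. A DNA-content pilot will tell me whether both lines arrest comparably. I will keep serum constant, since starvation would drain away G2 cells, and lyse before anything is released into mitosis.

If three independent runs show a G2 excess, I will test the siRNAs in G2 against a nontargeting control. The best candidate should bring both active RhoA and myosin phosphorylation back toward control levels. Because arrest can itself change signaling, I also want to see rounding restored in unsynchronized cells before we commit.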